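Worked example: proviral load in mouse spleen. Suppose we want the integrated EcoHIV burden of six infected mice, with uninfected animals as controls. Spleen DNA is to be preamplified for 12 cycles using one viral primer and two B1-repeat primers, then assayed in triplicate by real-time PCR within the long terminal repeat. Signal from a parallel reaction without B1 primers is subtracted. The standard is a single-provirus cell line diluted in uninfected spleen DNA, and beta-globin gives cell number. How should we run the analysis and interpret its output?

Unintegrated viral DNA also contains the long terminal repeat, so we first ask whether it could be counted as provirus. It has no flanking B1 element, so the viral primer copies it only linearly, roughly 12-fold at most, whereas a provirus near a B1 repeat can amplify up to about 4,000-fold. That linear background also appears in the reaction without B1 primers, so subtraction removes it, for both linear and circular forms.

Average the triplicates, convert Ct values to linear quantities, and then subtract each sample's no-B1 signal. Treat the standards identically and read provirus copies from their corrected curve. Divide by cell number, which is half the beta-globin copy number. Uninfected mice define the background, and samples indistinguishable from them or from their own no-B1 reaction are reported as below detection.

Report all six values with their mean and spread, treating the mouse as the replicate. The output is the integrated EcoHIV burden, expressed as proviruses per million spleen cells calibrated against the cell line.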